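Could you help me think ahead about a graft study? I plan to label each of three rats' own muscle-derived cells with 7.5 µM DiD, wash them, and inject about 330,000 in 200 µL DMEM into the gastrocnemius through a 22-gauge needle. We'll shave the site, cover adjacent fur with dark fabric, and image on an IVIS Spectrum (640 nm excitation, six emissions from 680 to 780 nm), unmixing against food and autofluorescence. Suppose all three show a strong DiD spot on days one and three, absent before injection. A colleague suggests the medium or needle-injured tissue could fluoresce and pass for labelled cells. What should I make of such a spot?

Let's follow the dye from the tube to the image. DiD is very lipophilic, so it enters the cell membranes, where it becomes bright. Most of the excess leaves with the washes, and what remains in water fluoresces weakly. We may lose some cells in the syringe or back along the needle track, but that dims or stretches the spot without creating one.

Now we add your colleague's candidates. The riboflavin and phenol red in DMEM absorb mainly blue and green light and are barely excited at 640 nm, and 200 µL of fluid should be largely absorbed within hours. The needle leaves a little blood, oedema and inflammation. Blood mostly absorbs light, and although porphyrins and haem breakdown products can give some far-red emission, a 22-gauge track should produce very little. To fool us, it would have to rival 330,000 brightly stained cells and also resemble DiD across six emission bands, in every rat on both days. That is very unlikely. Fur and chow are the larger backgrounds here, and we have dealt with them by shaving, masking and unmixing.

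Finally, we ask where the dye goes once it is in the muscle. It remains fluorescent when a cell dies, and can stay in debris or pass into macrophages and neighbouring membranes. Early death is common in muscle cell grafts, so this could account for a substantial share by day three. That would matter if we converted brightness into surviving cell numbers, but the dye still marks where the graft material lies.

So we should read the spot as real DiD, delivered with the labelled cells and still at the injection site on day three. Medium or needle injury is not a credible explanation for a strong, spectrally matched signal. If we later want to claim that the cells are alive, we will need histology or a viability-dependent reporter.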